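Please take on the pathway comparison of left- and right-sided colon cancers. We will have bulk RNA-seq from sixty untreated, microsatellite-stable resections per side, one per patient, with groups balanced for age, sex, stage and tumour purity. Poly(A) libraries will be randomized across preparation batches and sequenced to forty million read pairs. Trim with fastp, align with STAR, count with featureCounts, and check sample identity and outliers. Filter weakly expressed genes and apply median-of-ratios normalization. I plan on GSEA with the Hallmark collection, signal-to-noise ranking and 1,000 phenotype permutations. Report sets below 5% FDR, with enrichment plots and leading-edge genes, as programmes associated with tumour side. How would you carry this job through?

Before running anything, I would consider what could separate the two groups apart from tumour location. The strongest candidate is microsatellite instability, which is commoner on the right and brings a marked immune signature, but you have excluded it. Treatment is also excluded, stage and purity are balanced, and randomized preparation keeps library batch from tracking side.

Left and right resections are different operations, so tissue handling could differ, and poly(A) selection turns degradation into a bias towards transcript ends that normalization would not remove. Nothing you describe suggests such an imbalance, though, and substantial degradation should surface in the planned sample checks. The two sides also differ in normal mucosal expression, microbiota and driver mutation frequencies. Those would complicate a claim that the programmes are cancer-specific or caused by location, but they are legitimate contributors to the association you intend to report.

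On the analysis itself, median-of-ratios normalization assumes there is no wholesale shift in one direction, which is reasonable for two groups of colon cancers. Signal-to-noise ranking can be unstable with low counts or small groups, but filtering and sixty patients per side address that. Correlated genes can inflate significance when gene labels are shuffled, whereas your phenotype permutations preserve those correlations and suit independent patients. A thousand permutations gives adequate resolution for fifty Hallmark sets at 5% FDR. Related sets may share a signal, which the leading-edge lists will make visible.

I would go ahead as planned, taking the reads through fastp, STAR and featureCounts, checking identity and outliers, then filtering, normalizing and running GSEA with your settings. Passing sets would be reported with their plots and leading edges as programmes associated with tumour side. I am fairly confident that the risk of a misleading result is low for that claim.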